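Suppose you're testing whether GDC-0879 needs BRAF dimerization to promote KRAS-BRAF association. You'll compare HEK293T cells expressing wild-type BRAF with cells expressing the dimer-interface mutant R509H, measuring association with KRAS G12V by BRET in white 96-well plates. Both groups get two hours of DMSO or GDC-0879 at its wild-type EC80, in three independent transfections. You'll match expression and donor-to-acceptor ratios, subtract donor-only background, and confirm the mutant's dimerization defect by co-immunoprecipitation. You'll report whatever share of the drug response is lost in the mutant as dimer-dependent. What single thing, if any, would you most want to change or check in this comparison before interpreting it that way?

Let's write down what could shrink the mutant's BRET response. Lower expression or a different donor-to-acceptor ratio could, but we have matched both. Donor bleed-through is subtracted, and independent transfections address ordinary variation. R509H might retain some dimerization, but co-immunoprecipitation checks the defect, and residual dimers would tend to make us underestimate dependence.

Now we look at the dose, which was chosen on wild type. Using it for both assumes that the drug engages both proteins similarly. GDC-0879 favors the active-like kinase conformation with the αC helix inward, and dimerization stabilizes that same conformation. R509 lies at the interface, just beyond that helix. The mutation could therefore weaken drug binding even though it is outside the ATP pocket, and none of our controls would show it.

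How much would that matter? With a Hill slope of one, the EC80 is four times the EC50. If the mutant's EC50 were, for illustration, ten times higher, our dose would give four fourteenths of its maximum, or about 29%, against 80% for wild type. We would call nearly two thirds of the response dimer-dependent even though enough drug would restore all of it. Even a threefold shift would look like a loss of almost 30%.

We can separate these explanations by their behavior at higher concentrations. A curve that shifts right but reaches the same drug-induced increase means the intact interface improves potency without being required for the full response. A lower plateau supports a contribution from dimerization that more drug cannot replace. If the mutant never responds or never plateaus, poor binding remains possible.

At a single dose, we run a real risk of mistaking reduced potency for a requirement for dimers. We should run full concentration-response curves for both proteins and compare their plateaus above their own DMSO baselines, adding a cellular target-engagement measurement only if the mutant's curve is flat or fails to saturate.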